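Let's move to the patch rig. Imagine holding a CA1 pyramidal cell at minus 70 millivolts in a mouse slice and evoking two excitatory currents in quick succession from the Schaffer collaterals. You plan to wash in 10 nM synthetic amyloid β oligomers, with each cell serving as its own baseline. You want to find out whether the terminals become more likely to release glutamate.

Most people would divide the second current by the first and, seeing no change, declare release unchanged. But at these synapses, low oligomer doses can raise release while that ratio sits still. Voltage clamp doesn't rescue you, because you are still listening through AMPA receptors, and they can desensitize or saturate.

So look at the terminals in sister slices. Load them with FM1-43 under glutamate receptor blockade, wash with ADVASEP-7, and drive them at a steady 5 Hz. Take a picture every 15 seconds and find how long the signal takes to halve.

Your patch data now play a supporting part. Give both oligomer and vehicle cells 100 µM cyclothiazide to inhibit desensitization, and record drug-free cells for equally long. Different labs see this drug push the control ratio up, down or nowhere, so check yours before and ten minutes after it goes in.

Then let the pictures decide. If treated terminals lose dye faster than vehicle terminals, report increased release, however flat your current ratio looks.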